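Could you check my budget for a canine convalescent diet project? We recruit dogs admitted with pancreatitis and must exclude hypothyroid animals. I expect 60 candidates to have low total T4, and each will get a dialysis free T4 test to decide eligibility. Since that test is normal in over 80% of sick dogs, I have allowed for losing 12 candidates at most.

Budget for anywhere from a couple to about 35 low results. Your percentage includes dogs with normal total T4, so it flatters your candidates. Among sick euthyroid dogs with low total T4, allow for roughly 40% to 97% testing normal. The evidence conflicts for unknown reasons, and measurement conditions can matter greatly.

First, ask your laboratory for its figure in that subgroup, using its current kit, and revise the budget accordingly. Then fund retesting after recovery, two to four weeks after discharge, before excluding anyone. Low free T4 during pancreatitis does not establish hypothyroidism.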